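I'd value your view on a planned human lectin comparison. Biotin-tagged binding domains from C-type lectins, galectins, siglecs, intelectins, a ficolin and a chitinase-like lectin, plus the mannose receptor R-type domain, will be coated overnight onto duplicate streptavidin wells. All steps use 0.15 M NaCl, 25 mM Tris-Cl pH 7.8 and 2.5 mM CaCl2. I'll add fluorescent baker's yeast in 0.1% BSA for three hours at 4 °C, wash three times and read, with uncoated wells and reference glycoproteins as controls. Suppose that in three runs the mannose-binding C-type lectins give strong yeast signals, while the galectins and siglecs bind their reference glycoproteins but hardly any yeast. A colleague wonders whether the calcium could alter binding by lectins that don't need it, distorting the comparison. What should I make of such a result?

Consider what an immobilised galectin or siglec experiences. It sits overnight and through the assay in near-physiological salt, at mildly alkaline pH, with calcium at about twice the free concentration in plasma. These domains normally encounter millimolar calcium outside cells, and their binding sites neither need it nor are normally blocked by it. To explain your result, calcium would have to nearly abolish yeast binding while sparing reference glycoprotein binding in the same buffer, which is very unlikely. Meanwhile, keeping it in every wash lets the C-type lectins and intelectins hold on to their ligands.

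The yeast spends three cold hours without nutrients, so its wall changes little. It presents an outer coat of mannan, with most glucan and chitin underneath, and lacks the sialic acids and β-galactosides that siglecs and galectins prefer. Calcium can promote flocculation in some strains, which might enlarge positive signals, but baker's yeast generally flocculates weakly. Clumping would also not by itself select the mannose-binding wells, and your uncoated wells would reveal general sticking.

I would take the result as real selectivity: the mannose-binding C-type lectins recognise the yeast surface, while the galectins and siglecs are functional but find few accessible ligands. Keep the common calcium buffer. The conclusion applies to intact baker's yeast under these conditions, and the signals reflect multivalent capture, so they should not be read as affinities. If your colleague wants a direct demonstration, EDTA should remove the mannose-dependent C-type binding while leaving the galectin and siglec results essentially unchanged, but your interpretation does not depend on that test.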